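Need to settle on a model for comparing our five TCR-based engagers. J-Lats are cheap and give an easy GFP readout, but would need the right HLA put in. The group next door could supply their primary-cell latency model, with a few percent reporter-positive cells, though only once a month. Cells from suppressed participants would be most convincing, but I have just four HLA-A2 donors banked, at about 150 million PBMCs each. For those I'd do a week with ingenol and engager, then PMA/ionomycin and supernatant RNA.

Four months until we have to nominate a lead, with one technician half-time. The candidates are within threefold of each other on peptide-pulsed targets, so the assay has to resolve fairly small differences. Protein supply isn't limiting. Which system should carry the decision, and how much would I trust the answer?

Let the primary-cell model carry the decision, provided its donors are HLA-A2 positive and its virus expresses your epitopes, ideally with Nef intact. Engineered J-Lats may misrepresent antigen density, so they're the fallback, and participant RNA is too noisy to rank close candidates.

Run three monthly batches from different donors, testing all five engagers together in eight-point, threefold titrations in triplicate. Use autologous CD8s and an irrelevant engager, and count surviving reporter-positive and bystander cells. Keep month four for the top two in participant cells, checking for epitope escape beforehand. Include vehicle and ingenol-only arms for each participant. Ingenol alone may lower the final RNA and hide an engager's effect, so where it does, treat a null as inconclusive.

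I'd trust a threefold gap that repeats across batches, but treat anything under twofold as a tie, settled on specificity and manufacturability. Four participants can support activity against real reservoirs, but won't reliably pick the winner.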